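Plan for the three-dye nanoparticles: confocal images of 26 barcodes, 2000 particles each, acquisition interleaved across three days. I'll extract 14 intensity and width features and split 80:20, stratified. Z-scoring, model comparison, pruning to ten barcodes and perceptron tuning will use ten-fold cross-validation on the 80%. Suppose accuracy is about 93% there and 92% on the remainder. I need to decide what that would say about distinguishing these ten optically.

The classifier learns boundaries between barcodes from their intensity and width features. Cross-validation estimates how well those boundaries work on unseen particles, but becomes somewhat optimistic when the same folds also guide the choice of model and barcodes. The reserved 20% provides a separate check.

Could picking the best ten of 26 just select lucky performers? That could inflate the 93%, but scaling, model comparison, pruning and tuning all use only the 80%. Provided I freeze those choices and score the remainder once, that luck cannot carry over to the 92%. The ten retained barcodes supply about 4000 test particles, giving a rough 95% interval of ±1 percentage point from counting error. The one-point drop suggests little overfitting. Interleaving acquisition also keeps imaging day from standing in for barcode identity.

I could therefore say that these ten barcodes are optically distinguishable at the single-particle level, with about 92% accuracy for these preparations and imaging conditions, against 10% by chance. Roughly one particle in twelve would be misassigned. I'll quote the held-out figure, state that the ten were selected from 26 using the training data, and show the confusion matrix, with about 400 test particles per barcode, so it is clear which pairs account for the errors. That is a sound basis for going ahead with this set.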